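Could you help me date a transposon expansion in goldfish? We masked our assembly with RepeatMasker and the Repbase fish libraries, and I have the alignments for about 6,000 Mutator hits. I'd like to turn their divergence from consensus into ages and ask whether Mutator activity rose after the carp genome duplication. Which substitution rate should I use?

Before choosing a rate, establish that these are Mutator elements. RepeatMasker repeats the library's names, and Repbase's zebrafish Mutator entries have lacked transposase support, so you could be dating something else entirely.

Translate each contributing consensus in six frames and align it to trusted Mutator DDE catalytic domains, excluding the entries under test. Require the three catalytic residues and their surrounding conserved blocks. Date only families that pass, or that share termini and target site duplications with one that does. If none qualify, report "none confirmed" and treat any expansion as unclassified.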